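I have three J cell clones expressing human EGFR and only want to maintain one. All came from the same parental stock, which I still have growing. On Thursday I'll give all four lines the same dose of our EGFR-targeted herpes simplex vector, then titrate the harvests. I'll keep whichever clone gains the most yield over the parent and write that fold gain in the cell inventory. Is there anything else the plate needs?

I should think about whether the parental wells need a block. They won't be blank, since this virus replicates a little in unmodified J cells, probably using hamster EGFR, and cetuximab takes that yield to background. If I were estimating nonspecific entry, I'd need blocker and isotype wells for both the parent and the clones before interpreting it.

But my inventory number is the gain over the parent. Whatever the parent can already do is exactly what I want in the denominator, whether it happens through a hamster receptor or some other route. Dividing by a blocked parental yield would inflate the gain. All three clones also share the same denominator, so explaining it couldn't change their order.

The plate therefore needs only the ordinary care: equal cell numbers, one vector dilution for everything, triplicate wells and a common harvest time. I'll divide each clone's mean yield by the unblocked parental mean, record the ratios, and keep the clone with the highest one.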